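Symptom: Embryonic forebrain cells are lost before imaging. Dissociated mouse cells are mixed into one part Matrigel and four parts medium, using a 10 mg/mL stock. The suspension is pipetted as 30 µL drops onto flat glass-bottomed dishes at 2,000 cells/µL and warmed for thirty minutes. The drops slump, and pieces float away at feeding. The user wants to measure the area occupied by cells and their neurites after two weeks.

Raise the Matrigel concentration, as standard guidance suggests. Extra Matrigel can be counterproductive when about 500,000 fetal cells/µL are packed into a small cortical cavity. There, 1:4 can set adequately and richer mixes may leave gaps against the host, although results differ among labs and need a local check. These drops, however, stand on open glass with few cells in them. The gel must support itself, and 2 mg/mL is below the 3-4 mg/mL generally needed for firmness.

1. Thaw the Matrigel overnight on ice in a refrigerator. Chill the tubes and tips, and confirm the protein concentration on the lot certificate.
2. Calculate the stock volume as final volume × target concentration ÷ stock concentration. For 200 µL at 5 mg/mL, you need 100 µL of this stock.
3. Suspend 400,000 cells in cold medium to a volume of 100 µL. Add the Matrigel and mix gently on ice, avoiding bubbles. This preserves the density of 2,000 cells/µL.
4. Place 30 µL drops on dry, prewarmed dishes. A wet surface encourages them to spread.
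5. Leave the dishes undisturbed in a humidified incubator at 37 °C for about thirty minutes.
6. Run warm medium slowly down the side of each dish until the drops are covered. Use warm medium for later feeds too, since cold liquid softens the gel.
7. Inspect the drops the next day and after the first medium change. They should keep their outlines, stay attached and hold cells throughout their depth.
8. If they still break up, try about 7 mg/mL or a fresh aliquot. Confirm in a few dishes that neurites extend well before committing a whole preparation.
9. Keep the chosen lot and concentration constant across groups, and measure area at two weeks as planned.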